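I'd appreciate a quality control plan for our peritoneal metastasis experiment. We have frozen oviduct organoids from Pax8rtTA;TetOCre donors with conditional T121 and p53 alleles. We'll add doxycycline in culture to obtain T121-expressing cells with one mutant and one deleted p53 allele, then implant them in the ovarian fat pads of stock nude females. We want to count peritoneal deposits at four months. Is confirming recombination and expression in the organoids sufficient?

Yes, that is sufficient. Extra tissue checks are needed when a mouse itself carries this driver and a cancer allele, because its thymic epithelium recombines without doxycycline, and T121 carriers develop fatal thymic overgrowth. Your recipients have neither the driver nor the conditional alleles. There is nothing in their own tissues to recombine, so validation belongs in the dish.

Thaw and expand the organoids, then split them into induced and uninduced cultures. Use PCR to confirm recombination at each conditional locus, and stain for T121 to see how much of the induced culture expresses it. If recombination is poor, repeat the induction and test again before surgery. Make your usual viability and mycoplasma checks, and prepare a similar amount of material for each recipient.

Grafts with this genotype can spread through the peritoneum in nude mice. Describe your counts as metastasis in hosts without normal T cell immunity, and follow your normal tumor burden and welfare limits. As soon as the cultures pass, go ahead with the transplants.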